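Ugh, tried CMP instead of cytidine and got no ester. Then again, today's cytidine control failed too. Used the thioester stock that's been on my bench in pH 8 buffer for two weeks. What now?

Your thioester stock has almost certainly died. At pH 8 and room temperature, amino acid thioesters hydrolyse and react with each other through their free amines, so I'd expect little to remain after two weeks. Since the cytidine control failed too, today's result tells you nothing about CMP.

Dissolve fresh solid just before use and rerun cytidine and CMP side by side under the conditions that last worked. If you need a starting point, try 20 mM substrate and 200 mM thioester in 0.5 M MES at pH 6.5, sampling at about 2, 6 and 24 hours. Check the pH after everything is in, because the thioester salt can pull it down and CMP shifts it differently as the free acid or disodium salt. Quench aliquots to about pH 3 with formic acid, keep them cold and analyse promptly, since the product esters hydrolyse too.

For confirmation today, compare old and fresh stock by proton NMR or LC-MS. The old one should show mostly amino acid and thiol or disulfide, perhaps with some peptide or diketopiperazine. There's no need to hold up the rerun for that.

If cytidine still fails, check the solid by NMR, remake the buffer and test your analysis with a known standard. If cytidine works but CMP doesn't, the difference is likely real. A 5′-phosphate monoester can strongly suppress this reaction, probably by raising the diol's pKa. That may not hold everywhere, so check detection too, especially on reversed-phase HPLC, where CMP and its esters can hide together near the solvent front. Look for the ester mass, or run the reaction in D₂O and watch for new downfield ribose signals. Also check that the bottle is 5′-CMP, since the 2′ and 3′ isomers lack the free diol. If conversion really is low, go back to cytidine, which better models RNA's 3′ end, where the linkage is a less charged diester. If you need CMP itself, double the thioester, but expect low yields.

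From now on, keep the solid dry at −20 °C in preweighed portions, so making it fresh takes only a minute. If you need a stock, freeze single-use aliquots at pH 3 to 4.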